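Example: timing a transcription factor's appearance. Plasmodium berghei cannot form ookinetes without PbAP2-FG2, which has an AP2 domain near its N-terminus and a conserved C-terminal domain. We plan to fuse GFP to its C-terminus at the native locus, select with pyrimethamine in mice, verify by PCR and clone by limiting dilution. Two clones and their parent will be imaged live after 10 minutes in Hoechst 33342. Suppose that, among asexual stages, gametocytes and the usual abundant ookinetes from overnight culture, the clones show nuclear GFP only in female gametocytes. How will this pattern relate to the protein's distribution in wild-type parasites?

I'll start with what GFP does besides glow. It puts about 27 kDa beside a conserved C-terminal domain, where it could obstruct a partner or destabilise the protein. But these parasites are haploid, and verified clones have no untagged copy to fall back on. Since they make the usual abundant ookinetes, which requires PbAP2-FG2, enough working fusion must reach the right place at the right time. That makes serious interference unlikely.

Next I wonder about the inserted DNA, since C-terminal tagging often replaces the native 3′ untranslated region. That could matter for a transcript stored silently in females for later translation. Here, though, the native promoter remains, development is normal, and a female nuclear factor fits the requirement for ookinete formation. A modest change in abundance is more plausible than a switch of stage.

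The remaining handling gives me little concern. Pyrimethamine selection and cloning are over well before imaging. Ten minutes in Hoechst might let gametocytes begin activating as they cool, but that is too short to make and mature a new GFP signal, and the dye is unlikely to create a female-only pattern. The identically stained parent reveals any bleed-through or autofluorescence.

I would therefore expect the pattern to reflect the wild-type distribution. Among the stages examined, PbAP2-FG2 is a nuclear protein of female gametocytes, absent or below detection in asexual stages, males and ookinetes. Its absence from ookinetes fits a factor that acts earlier, preparing the female for development after fertilisation.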